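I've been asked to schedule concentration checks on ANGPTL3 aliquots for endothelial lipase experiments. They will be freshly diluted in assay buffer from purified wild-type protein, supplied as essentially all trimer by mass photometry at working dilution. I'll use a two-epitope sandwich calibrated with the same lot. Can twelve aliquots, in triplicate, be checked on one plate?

I'm using a signal that responds to several forms to report just one. That inflates the answer whenever other forms contribute substantially. In human serum they do: most ANGPTL3 appears to be inactive monomer, so this kind of sandwich overstates the trimers that inhibit the lipase.

But the error needs a monomer pool, and my material lacks one. An independent measurement assigns essentially all of it to trimer at the dilution I'll use, and the buffer adds no ANGPTL3. Total and trimer concentrations are effectively the same number.

The ordinary sandwich will do. Twelve aliquots in triplicate take 36 wells, and eight standards plus a blank in triplicate take another 27. I'll run all 63 on one plate on the morning of the experiment, average the replicates, and use those concentrations directly.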